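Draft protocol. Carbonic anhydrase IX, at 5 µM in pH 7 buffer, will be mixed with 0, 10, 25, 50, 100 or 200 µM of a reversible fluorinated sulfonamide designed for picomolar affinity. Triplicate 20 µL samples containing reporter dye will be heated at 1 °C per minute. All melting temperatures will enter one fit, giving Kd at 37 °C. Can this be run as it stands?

Comments. The analysis assumes that a very stable complex stays at equilibrium throughout a timed scan. When partners separate slowly, the measurement can outrun them, and the signal may stop responding to concentration. An equilibrium model then reads the same effect at a larger dose as weaker binding.

Here the signal is Tm, which with picomolar binders can jump at 1:1 and stay flat, possibly because of slow release. All your nonzero doses would lie on that plateau, and fitting them would make Kd roughly ten to twenty times the stoichiometric estimate. The remedy is empirical and thinly tested, so include its check:

1. Measure active protein, and add closely spaced doses from 2.5 to 10 µM. Keep the high doses to show the shape.
2. If Tm keeps climbing, fit everything. If it levels at one equivalent, pass a ligand-depletion model through the ligand-free Tm and the first saturated point, fixing the unfolding parameters and binding enthalpy. Plot the rest unfitted.
3. Repeat at pH 5, where binding is weaker, with unfolding parameters for that pH.
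4. Convert both results to intrinsic Kd using the pKa values of the sulfonamide and zinc-bound water. Report the estimate as unconfirmed unless they agree within about twofold.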